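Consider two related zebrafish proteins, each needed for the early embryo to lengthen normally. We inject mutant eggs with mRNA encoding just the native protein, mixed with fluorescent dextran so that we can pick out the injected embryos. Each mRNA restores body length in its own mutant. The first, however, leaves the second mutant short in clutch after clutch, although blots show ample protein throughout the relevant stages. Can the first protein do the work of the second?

A hasty reading of a failed swap can blame a protein for a defect caused by its tag. That happens when a fusion keeps enough function to rescue its own loss but too little to replace its relative. With a fusion, you would have to repeat the swap using untagged protein, however good the self-rescue looked.

So look at what went into our needle. The fluorescence comes from dextran, a separate molecule, and the mRNA encodes only the native protein. There is no tag to interfere, and we can go straight to the ordinary analysis.

Compare body length in each injected group with that of control-injected mutants and normal siblings. The first mRNA rescues its own mutant, so its product works. The blots tell us that enough is present. The second mRNA rescues the second mutant, so injection can repair that defect.

We therefore have evidence that the second protein does something in body elongation that the first cannot supply at this dose. Write that down as your conclusion. The reverse swap and other traits are separate questions.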